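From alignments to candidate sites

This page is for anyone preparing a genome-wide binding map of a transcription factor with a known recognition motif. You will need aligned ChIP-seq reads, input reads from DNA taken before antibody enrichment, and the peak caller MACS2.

Most people would run once with input, expecting fewer false peaks. Yet input increases calls about eightfold in one human liver dataset for the factor FXR. Your sample could differ, so check.

1. Call with and without input at `-q 0.05`, changing nothing else, to isolate its effect.
2. Exclude blacklisted regions and compare positions, because totals hide additions.
3. Keep input if additions are few or clearly motif-richer than matched random regions, which supports binding.
4. For flat, motif-poor additions, first try a better control or the no-control list without input pileups. Adopt it if known targets persist and motif enrichment rises.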